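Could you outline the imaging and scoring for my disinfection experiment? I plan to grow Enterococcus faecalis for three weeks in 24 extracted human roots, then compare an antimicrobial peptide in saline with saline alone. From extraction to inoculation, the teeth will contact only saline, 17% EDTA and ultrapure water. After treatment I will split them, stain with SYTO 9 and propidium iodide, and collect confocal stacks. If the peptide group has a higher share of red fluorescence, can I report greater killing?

Yes, the usual reading applies. Red signal becomes misleading when root dentin has been exposed to sodium hypochlorite along with EDTA, because that dentin fluoresces red after staining even without bacteria. The hypochlorite can come from either preparation or treatment. Your teeth meet only saline, EDTA and water before inoculation, and your treatments are peptide and saline, so that exposure never occurs.

1. Shape the canals with saline between files. Remove the smear layer with sonically activated 17% EDTA and rinse with ultrapure water. Bacteria colonize dentin prepared this way.

2. Autoclave the roots, inoculate them and incubate for your three weeks, refreshing the medium regularly.

3. Randomly assign twelve roots to the peptide and twelve to saline. Use the same volume and contact time in both groups, then rinse.

4. Split each root lengthwise, stain it in the dark according to the dye supplier's instructions, and wash off excess dye.

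5. Collect stacks at predetermined positions in the coronal, middle and apical thirds. Hold laser power, gain, pinhole and step size constant throughout.

6. Measure red and green signal in each stack with your usual thresholds, and calculate red / (red + green). This is the standard estimate of the share of bacteria with damaged membranes, which the assay scores as dead.

7. Average the stacks within each root, since the root is the unit you randomized. Compare the two sets of twelve values and give the difference with its confidence interval.

Run the experiment as you designed it, and report a higher red fraction in the peptide group as greater killing.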